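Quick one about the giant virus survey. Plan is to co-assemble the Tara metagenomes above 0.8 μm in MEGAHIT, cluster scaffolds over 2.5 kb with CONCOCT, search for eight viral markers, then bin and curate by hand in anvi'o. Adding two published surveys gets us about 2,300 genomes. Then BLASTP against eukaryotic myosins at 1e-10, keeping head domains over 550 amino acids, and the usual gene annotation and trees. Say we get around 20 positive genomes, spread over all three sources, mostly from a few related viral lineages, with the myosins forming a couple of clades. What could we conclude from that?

Let's start at the filter. Collecting above 0.8 μm catches viruses inside or stuck to cells, but it also loads our samples with myosin-rich eukaryotic DNA. Co-assembly can occasionally join unrelated reads, and CONCOCT groups by composition and coverage, so a short host scaffold that tracks its virus could land in the viral bin. Our eight markers vouch only for the scaffolds they sit on, and hand curation uses much the same signals as CONCOCT. BLASTP and the length cut then confirm a substantial myosin head, whoever owns it.

Could that explain the whole result? Twenty positives in 2,300 is under 1%, so the count alone could be contamination. But stray fragments should turn up across assorted viral lineages and scatter among the myosins of assorted plankton. To get our pattern, we would need related myosins to be misbinned repeatedly into related viruses by three different pipelines. Shared hosts and overlapping Tara reads make those errors less than fully independent, but that is still a lot to ask, especially of host genes that often carry introns and differ in composition. One or two bad assignments are plausible, while twenty patterned ones are unlikely. Our annotation will also show whether the myosins have viral neighbours on their own scaffolds.

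The same filter could also give us viral DNA integrated into host chromosomes. That might account for an odd genome, but we would expect decayed genes and host flanks, and recurring long head domains in related viral genomes fit poorly with relics.

So we could reasonably conclude that some giant viruses encode myosin homologues, concentrated in a few lineages and probably acquired from eukaryotes. A couple of clades would fit a small number of acquisitions followed by spread among viruses, although the donors and exact number depend on tree support. We would not yet have shown motor activity or a role in infection.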